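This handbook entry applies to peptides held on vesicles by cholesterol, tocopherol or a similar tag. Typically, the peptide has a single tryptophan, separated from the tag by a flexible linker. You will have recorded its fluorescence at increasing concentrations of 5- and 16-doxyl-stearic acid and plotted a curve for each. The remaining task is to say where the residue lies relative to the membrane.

1. Inspect both curves before calculating anything. If only 16-doxyl quenches, assign no depth. Buried residues usually respond to both probes, and the wandering 16-doxyl label can reach one at the surface. Choosing the stronger quencher can thus misplace it inward by 1–2 nm.

2. Verify that both probes were incorporated. Movement of the label to the interface, called snorkeling, is the probable explanation, but it cannot fully account for silence from 5-doxyl.

3. Test contact with water, which is the main evidence for location. With excitation at 290 nm, add acrylamide stepwise to samples with and without vesicles. Obtain Ksv from I₀/I = 1 + Ksv[Q], where I₀ and I are intensities without and with quencher at concentration [Q]. Expect a surface residue to retain about 60–100% of its buffer Ksv and a buried one much less. Include untagged peptide, because modest drops occur even without binding.

4. Overlay the buffer and vesicle spectra, since burial usually brightens emission and shifts it blue. Steady intensity, a maximum around 350 nm, or a red shift points to exposure. A red shift can arise when anchoring frees tryptophan from aggregated tags.

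5. Establish binding separately, since unbound peptide passes both exposure tests. Using di-8-ANEPPS vesicles, read emission at 670 nm and take the 455/525 nm excitation ratio R at each peptide concentration [P]. Fit R/R₀ = 1 + A[P]/(Kd + [P]), with R₀ measured before adding peptide. This yields the limiting fractional change A and apparent dissociation constant Kd.

6. Report only what the results support. For a bound, accessible peptide, show the tag inserted and tryptophan at or just above the headgroups. Burial requires both strong protection and matching spectra. With 16-doxyl-only quenching and nothing else, write, "Surface placement is a working model; depth was not determined."

This guidance rests on limited evidence from PEG-linked peptides in POPC. Hydrophobic segments or an adjacent anchor can truly bury tryptophan, and ordinary depth analysis applies when both probes quench and other measurements support insertion.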